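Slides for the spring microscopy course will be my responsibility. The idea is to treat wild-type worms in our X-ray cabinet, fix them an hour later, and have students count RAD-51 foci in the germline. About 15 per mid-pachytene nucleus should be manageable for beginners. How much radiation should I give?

I can't assume one visible focus for every predicted break. An hour after 10 to 30 Gy from cesium-137, these nuclei gain roughly 0.7 foci per Gy, about a third of the predicted yield. X-rays may behave differently, and even gamma results vary between labs, so I'll check our cabinet.

My starting series will be 0, 10 and 30 Gy, fixed after an hour and stained together. I'll count about six gonads per dose on the course microscope, plot the means, and prepare the class slides at the dose that gives 15.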